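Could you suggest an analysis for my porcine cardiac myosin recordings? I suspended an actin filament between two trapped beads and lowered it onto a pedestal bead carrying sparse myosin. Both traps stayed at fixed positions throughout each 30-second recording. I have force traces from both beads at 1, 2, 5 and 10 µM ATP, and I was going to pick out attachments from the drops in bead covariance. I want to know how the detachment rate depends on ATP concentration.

Your traps stayed at fixed positions, which means ordinary covariance detection is appropriate.

Extra care is needed when isometric feedback steers one trap. Covariance can then rise for a few milliseconds while myosin remains bound, cutting one attachment into pieces. In those recordings, you would rejoin events across any gap shorter than twice the covariance window in which motor-bead force never returned to baseline. You had no feedback acting, and that force test may discriminate poorly without it, so go ahead without merging.

1. Calculate the covariance of the two bead signals in a sliding window. Try 8–15 ms, and keep the shortest window that separates bound from unbound values.

2. Fit two Gaussians to the covariance values from each recording. The lower mean belongs to the bound state.

3. Accept an attachment when covariance travels from the unbound mean to the bound mean and back. Refine its start and end with the threshold that minimizes overlap between the distributions.

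4. Overlay the detected events on the raw traces to confirm that their boundaries are sensible.

5. Discard events shorter than the dead time, which is twice the window. With a 10 ms window, that removes everything under 20 ms.

6. Fit the durations at each ATP concentration, allowing for the cutoff. If a single exponential describes them, the rate is k = 1/(mean retained duration − dead time). Leaving out the subtraction would underestimate the rate, especially at 10 µM, where your attachments will be shortest.

7. Plot k against ATP concentration. Where ATP binding limits detachment, the plot should be linear, and its slope gives the apparent second-order rate constant. If it bends toward a plateau, fit a hyperbola and use the initial slope.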